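How far can the word "specific" be trusted? The antibody CC1 picks out oligodendrocytes, the cells that insulate nerve fibres, in healthy mouse spinal cord. A day after injury it can also mark nearby neurons, for reasons unknown, so that neuronal proteins seem to belong to oligodendrocytes.

In flies, stimulating neurons through a reputed brain driver can bring extra sleep followed by less. This resembles a single circuit compensating, but the second phase probably arises in nerve cord cells that the driver also reaches. Each tool's reputation is wider than the survey behind it.

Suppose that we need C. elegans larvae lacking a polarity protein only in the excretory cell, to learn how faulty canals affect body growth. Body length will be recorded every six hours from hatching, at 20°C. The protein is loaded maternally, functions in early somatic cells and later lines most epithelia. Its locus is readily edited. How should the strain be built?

Any design will entrust the choice of cell to a promoter that is already operating before observation starts. Embryonic life, like injury, is a state in which the selection may widen, and other tissues, like the nerve cord, may produce effects of their own. Poor growth caused by depletion there would be charged to the canals.

The standard excretory promoters pgp-12 and glt-3 do drive reporters in other embryonic tissues, although how much this matters is unknown. Choose the 785 bp upstream of the T28H11.8 start codon, whose expression is detected only in the excretory cell from the threefold stage, and verify it in whole embryos. It may start too late to prevent lumen initiation.

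Use it to express ZIF-1, and tag the endogenous protein with ZF1. Since the embryo's own ZIF-1 would destroy this protein when early somatic cells need it, use the zif-1(gk117) background. Before measuring growth, confirm loss from the excretory cell alone, and check that driver-only and tag-only animals hatch with normal canals.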